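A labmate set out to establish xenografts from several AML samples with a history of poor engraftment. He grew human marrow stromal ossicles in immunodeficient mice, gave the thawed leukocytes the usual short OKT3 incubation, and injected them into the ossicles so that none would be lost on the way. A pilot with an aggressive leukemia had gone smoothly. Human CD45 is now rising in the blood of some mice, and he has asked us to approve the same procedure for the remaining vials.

He should inject the remaining vials intravenously. With local delivery, OKT3 alone can leave T cells that cause graft-versus-host disease before a weak leukemia takes hold. Poor clearance of antibody-coated cells from the niche is a plausible but untested explanation. His pilot could have hidden this, because aggressive AML appears to outcompete T cells. Switching costs little, as intravenous cells reach ossicles about as well, even in unirradiated mice.

The rising CD45 may itself be T cells. He should stain now for CD3, CD33, CD34 and CD14. At least 1% human CD3-positive cells calls for closer welfare checks, while at least 1% human myeloid or CD34-positive cells counts as engraftment.

For new mice, allow 4–8 weeks of ossicle development. Give 0.4–1.0 million cells after 15–30 minutes with 1 µg OKT3 per million cells, without washing. Include ossicle-free controls, and analyze ossicles and marrow separately at about 30 weeks or humane endpoints.

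This rests on few samples, and labs disagree, so he should test it by tracking CD3 monthly with one weak sample first.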